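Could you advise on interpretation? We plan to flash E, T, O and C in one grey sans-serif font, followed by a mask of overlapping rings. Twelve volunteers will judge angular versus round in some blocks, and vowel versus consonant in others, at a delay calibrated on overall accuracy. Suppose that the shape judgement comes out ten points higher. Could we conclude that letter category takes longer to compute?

Not yet. You are treating equal physical settings as equal opportunity, and any leftover difference that feeds just one score will be mistaken for the difference you care about. Brain imagers meet this when two smoothing methods have the same nominal width. One actually averages less, and can win for that reason alone on a score that punishes blurring.

For you, the leftover is how often each letter gets through. Rings may well hide O and C more than E and T. Volunteers who answer "round" when they see no letter would then raise their shape score. The vowel task offers no such help, because the hidden pair contains one of each. This could produce your ten points, though whether people actually guess that way needs checking.

Using the same letters and mask isn't enough: you need similar detection of each letter. Pilot a present/absent task with 50% blanks, and calculate d′ by person and letter at delays away from floor and ceiling. Raise the contrast of poorly detected letters, or change the mask, and retest. Then run both judgements with those settings, keeping a detection block to confirm the match.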